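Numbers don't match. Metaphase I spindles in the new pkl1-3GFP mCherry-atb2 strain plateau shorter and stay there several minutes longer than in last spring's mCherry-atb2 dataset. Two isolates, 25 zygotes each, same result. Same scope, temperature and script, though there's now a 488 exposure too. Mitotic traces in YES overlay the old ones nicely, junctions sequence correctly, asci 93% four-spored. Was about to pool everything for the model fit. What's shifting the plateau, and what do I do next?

My best bet is that the 3GFP tag partly compromises Pkl1 or alters its activity. Pkl1 helps organise the poles and opposes Cut7, and meiosis I can expose an imbalance that mitosis tolerates. Correct junctions and four-spored asci don't establish normal function, since abnormal spindles often finish division, and both isolates carry the same tag. I'll first check both sets of movies for microtubules protruding beyond the poles in anaphase I, a sign of weakened Pkl1 that length traces miss.

Next likeliest is the 488 exposure, since light stress can delay anaphase. Third is drift since spring in mating conditions, pads or strain background.

I'll hold off pooling and film the old and new strains, each with and without 488, interleaved on the same days with the same media. About 25 zygotes per condition over three sessions should do, comparing plateau length and duration by session. Mitotic cells on the same pads will separate medium from division type. If the shift follows the strain, it's the tag or background. If it follows the light, I'll cut 488 power and take GFP every fifth frame. If the old strain has shifted even without 488, spring is no longer a valid baseline.

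If it's the strain, I'll backcross and compare tagged and untagged siblings, with pkl1Δ alongside to see whether this resembles loss of function. Both parents need the same allele, since untagged Pkl1 could mask the effect. Then I'll try a single monomeric GFP with a flexible linker, or the other terminus under the native promoter. Failing that, I'll fit the model to untagged data and use the fusion only for localisation and intensity in phases that match the control, probably assembly.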